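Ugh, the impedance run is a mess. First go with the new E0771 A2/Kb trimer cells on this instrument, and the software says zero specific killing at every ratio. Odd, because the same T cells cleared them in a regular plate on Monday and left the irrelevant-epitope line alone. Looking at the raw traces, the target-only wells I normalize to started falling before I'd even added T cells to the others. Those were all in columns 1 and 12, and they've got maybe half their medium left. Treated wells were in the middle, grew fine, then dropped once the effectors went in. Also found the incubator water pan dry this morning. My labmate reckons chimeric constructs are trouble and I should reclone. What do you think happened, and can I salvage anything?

Your reference wells almost certainly dried out. Edge columns evaporate fastest, especially with an empty water pan, and the concentrated medium makes cells shrink and detach. The software calculates killing relative to those wells, so when they collapse, real killing reads as zero. Don't reclone: Monday's result shows the construct works, and the controls fell without ever seeing a T cell.

You can salvage a qualitative result. Export the raw cell index, exclude the edge wells, and normalize each remaining well to its last reading before effector addition. A faster, deeper drop at higher ratios supports killing, whereas an identical dip everywhere suggests disturbance from the addition. Any interior wells with these targets alone or with control T cells can serve as a replacement reference. Otherwise, keep the curves for choosing ratios and timing, but don't report percent specific lysis.

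For the repeat:

1. Refill the pan with sterile water, let the humidity recover overnight, and check temperature and CO2.
2. Fill the perimeter wells with 200 µl of PBS and distribute triplicate controls among the treated wells in the interior.
3. Take the background reading in medium, seed at the same density, and leave the plate at room temperature for 30 minutes so the cells settle evenly.
4. Include targets alone, targets with untransduced or irrelevant T cells, the irrelevant-epitope line with and without effectors, effectors alone, and a detergent lysis control.
5. Add effectors at about 18 to 24 hours, while the index is still rising, and give target-only wells the same volume of warm medium. Look at the raw traces first, so you don't spend T cells on a failing plate.

If interior target-only wells still decline with their volume intact, the cells are probably overgrowing or attaching poorly. Titrate 2,500 to 20,000 per well, with and without fibronectin, and use Monday's assay format if you need numbers in the meantime.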